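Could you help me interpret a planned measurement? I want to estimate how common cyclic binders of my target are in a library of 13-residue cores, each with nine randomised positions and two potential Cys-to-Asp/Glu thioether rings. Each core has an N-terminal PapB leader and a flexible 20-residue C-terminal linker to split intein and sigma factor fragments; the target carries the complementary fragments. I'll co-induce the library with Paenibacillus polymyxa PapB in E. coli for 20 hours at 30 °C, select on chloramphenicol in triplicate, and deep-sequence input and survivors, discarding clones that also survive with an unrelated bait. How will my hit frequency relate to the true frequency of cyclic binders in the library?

PapB has to modify your core while it is attached to the intein and sigma factor fragments, so the first thing to consider is whether that cargo could block ring formation and leave the library mostly linear.

For that to happen, the enzyme would have to need a free C terminus, or the fusion would have to bury the leader or core. Neither is likely here. PapB recognises the N-terminal leader and joins cysteines to nearby Asp or Glu residues within the chain, and its natural substrate has several such motifs in series, so it normally works with more peptide trailing behind. Your leader is unobstructed, and 20 flexible residues provide up to roughly 7 nm of reach, comparable to the width of the enzyme. Twenty hours of co-expression also gives it many opportunities to act. I would keep the fusion as designed.

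Your hit frequency should therefore be a reasonable, rough estimate of how often the PapB-processed library yields a specific binder strong enough to pass selection. Calculate it as the number of distinct sequences reproducibly enriched across the triplicates, after removing those that survive with the unrelated bait, divided by the number of distinct sequences adequately sampled in the input. Use sequence counts because the share of survivor reads mainly reflects growth advantage. The replicates remove sporadic survivors, and the second bait removes peptides that activate the reporter regardless of target.

Report the result as a frequency at your chosen chloramphenicol concentration, since weaker or poorly expressed binders will fall below that cutoff. As with any enzymatically modified library, individual cores will differ in how completely they form their rings. When you characterise the hits, mass spectrometry (a loss of 2 Da per ring) and retesting without PapB will tell you which are cyclised and which need their rings to bind.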